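A hasty reader takes a dim fungal spore to be a swallowed one, since the wall dye used cannot enter airway cells. But spores outside those cells can also stain faintly, probably because arrested germination leaves less wall to stain. In general, a halt in growth can weaken a signal and make an object seem to have gone elsewhere.

**Exercise**

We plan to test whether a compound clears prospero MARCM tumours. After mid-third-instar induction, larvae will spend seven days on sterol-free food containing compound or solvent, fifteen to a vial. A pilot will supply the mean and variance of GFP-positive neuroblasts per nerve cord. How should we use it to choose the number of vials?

**Solution**

The calculation assumes that a cell without signal has been cleared. Here neuroblasts correspond to spores, GFP to the dye, and apparent clearance to apparent uptake. Even solvent counts will run low, and a compound that merely deepened arrest might seem curative. More vials cannot remove that bias.

In larvae unable to pupariate, late-induced prospero neuroblasts become quiescent-like over about a week, and many lose GFP while staying Miranda-positive. Whereas spores need their position checked, these cells need a second identifier.

Stain the pilot for Miranda and GFP at days three and seven. Count every cell in clusters of extra Miranda-positive neuroblasts, including wholly unlabelled clusters, and record the green fraction in each arm. Then calculate sample size from the between-vial variance of the Miranda counts.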